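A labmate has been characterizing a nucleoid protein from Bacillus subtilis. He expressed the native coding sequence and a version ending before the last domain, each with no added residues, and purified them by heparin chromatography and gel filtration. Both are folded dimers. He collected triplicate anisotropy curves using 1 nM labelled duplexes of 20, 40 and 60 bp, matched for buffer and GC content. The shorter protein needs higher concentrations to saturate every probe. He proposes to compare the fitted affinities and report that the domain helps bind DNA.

Go ahead with the direct comparison, using the proteins and curves already in hand.

Extra controls would be called for had he measured fusion proteins. A tag can obstruct a secondary DNA-binding surface with little consequence until the principal domain is deleted. It then penalizes the truncation alone, inflating the domain's apparent importance despite being present on both constructs. The remedy is to remove the tag or try it at each end. His proteins were made with no added residues, however, so this cannot have happened, and building tagged versions would add nothing to his claim.

The remaining work is routine.

1. Inspect each curve for a stable baseline and a clear plateau, and check that total fluorescence does not change much as protein is added.
2. Fit each replicate to obtain the dissociation constant, KD, expressing concentration in the same way for both proteins. If KD approaches the 1 nM probe concentration, use an equation that allows for depletion of free protein. Call the constants apparent if several dimers can occupy one duplex.
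3. Work out R = KD(truncated)/KD(full-length) separately for 20, 40 and 60 bp, carrying the replicate error through. An R above one by more than that error means that the deletion weakens binding.
4. Present all three ratios without averaging them. Longer DNA allows contacts that a short probe cannot accommodate, so the size of the effect may vary even when its direction holds.
5. Include the evidence that both proteins are folded dimers, which answers the objection that the deletion merely broke up the complex.
6. State how the proteins were made, and whether the triplicates were repeat titrations or independent preparations.

Provided the ratios clear their errors, he can report that the domain contributes to DNA binding. He should avoid calling it essential, as the truncated protein still saturates every probe.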